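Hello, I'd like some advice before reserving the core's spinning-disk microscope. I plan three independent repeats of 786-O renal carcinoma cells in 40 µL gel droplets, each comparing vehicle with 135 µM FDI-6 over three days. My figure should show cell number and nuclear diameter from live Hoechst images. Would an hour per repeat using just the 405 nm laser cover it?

Book extra time and channels. With that treatment, expect about half your 786-O cells to show no Hoechst-stained nucleus, which would remove them from both panels.

Give the live droplets 2 µM calcein-AM and 4 µM ethidium homodimer-1 for half an hour to label living and dead cells. Hoechst 33342, at 5 µg/mL, goes in for the closing 8 minutes. We'll combine those channels with transmitted light and step through roughly 100 cells per arm.

If treated bodies have no nuclear signal at depths where controls are bright, we'll try counting calcein outlines, plus bodies found only by ethidium or transmitted light. We'll use no nuclear seeds or roundness cutoff, and call merged clusters colonies. I can't promise calcein catches every affected cell, so arrange blinded manual counts too.

Afterward, wash, fix, permeabilize and add a far-red DNA stain. Switch to that if the nuclei emerge. If they remain missing despite good control staining, report nuclear loss and assay viability separately.

For the figure, match DNA fragments to their cells and plot the undetectable and fragmented fractions beside nuclear diameter.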